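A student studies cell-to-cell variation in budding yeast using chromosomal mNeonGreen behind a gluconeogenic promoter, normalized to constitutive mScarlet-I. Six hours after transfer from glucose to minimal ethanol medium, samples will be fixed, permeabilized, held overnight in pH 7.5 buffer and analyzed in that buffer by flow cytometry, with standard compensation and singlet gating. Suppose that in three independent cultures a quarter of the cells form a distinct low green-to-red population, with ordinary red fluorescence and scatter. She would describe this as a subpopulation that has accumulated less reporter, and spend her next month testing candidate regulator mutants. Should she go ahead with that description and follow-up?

The description requires a low green-to-red ratio to mean less mNeonGreen protein, so the issue is whether a quarter of the cells could contain the usual amount but appear dim.

Glucose withdrawal can acidify the yeast cytosol, potentially to different degrees in different cells, and acid reduces fluorescent protein brightness. However, these cells are permeabilized, equilibrated overnight and measured at pH 7.5, which should erase any differences in their original pH. Incomplete maturation is also unlikely to explain a separate population. mNeonGreen matures quickly relative to a six-hour induction, and cells in a mixed culture share the same oxygen supply. Fixation can reduce fluorescence, but there is little reason for it to selectively dim green in the same distinct fraction of three cultures while leaving red and scatter ordinary.

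The denominator could mislead if the low-ratio cells were unusually red, but they are not. Normal scatter and singlet gating argue against debris, clumps or size differences, and retained red argues against general protein leakage. Loss of the reporter gene is improbable at this frequency because it is chromosomal. Targeted destruction of gluconeogenic enzymes depends on signals in those proteins, which a simple promoter reporter does not carry.

Red protein made before the shift can persist, so ordinary red does not establish that the dim cells are growing or translating normally. They might be adapting late or stalled for lack of energy. Either would still be a real case of accumulating less reporter, and her wording does not claim a particular transcriptional mechanism or a permanent state. Uneven adaptation after glucose removal is also biologically plausible, and regulator mutants are a reasonable way to investigate its cause.

The low population very probably contains less reporter. She should go ahead with both the description and the mutant experiments.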